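## Excess streptavidin can leave PEGylated particles barely active

Gold nanoparticles carrying a few biotins on PEG as long as the surrounding 5 kDa PEG bind biotinylated targets poorly after streptavidin loading, even at a hundredfold excess over biotin. They attach to a biotin surface over ten times more slowly than particles with shorter background PEG.

High affinity and excess protein therefore do not guarantee an active batch. Sizing misses the problem, because active and weak batches have indistinguishable size distributions.

The likely cause is that neighbouring chains shield the biotin and slow streptavidin binding. Alternatively, these particles may have almost no usable biotin and gain activity only through nonspecific protein adsorption.

## Shorten the background PEG

Use 3 kDa background thiol-PEG with 5 kDa biotin thiol-PEG at a 1575:1 molar ratio. On gold of 25 nm radius, this gives nominally five biotins per particle. Load with 17–170 nM streptavidin, a tenfold to hundredfold excess over biotin, adding particles slowly to stirred protein to limit cross-linking. The upper amount works nearly as well as micromolar loading. Check fouling resistance if your application depends on it.

If the lengths must match, load with 1.7 μM streptavidin, a thousandfold excess. This restores most activity without extra aggregation, but consumes much more protein. If anchoring through biotin matters, treat biotin-free particles identically. Similar activity in both points to nonspecific adsorption, so change the coating.

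## Check other coatings by target capture

For other sparse-ligand coatings, also make a batch with shorter background PEG. Load both for equal times at your usual protein concentration and at least tenfold higher, reaching micromolar levels. Wash, match particle counts and compare capture on a target surface, well below the diffusion-limited rate, subtracting a blocked-surface control.

A several-fold gain from either change shows underperformance without identifying its cause. Adopt that change, preferring the shorter background. If all four bind similarly and strongly, keep your protocol. If all bind weakly, troubleshoot the coating and assay.

## When equal PEG lengths are acceptable

The effect is established for streptavidin on 25 nm radius gold coated with 5 kDa PEG, about 0.06% of it biotinylated, and it largely disappears with micromolar loading. Do not assume that other particles, proteins or coupling chemistries escape it.

A single PEG length is fine when the coating only prevents aggregation or fouling. Also keep an equal-length coating that already binds well while its ligand-free control does not. Otherwise, make the background PEG shorter than the biotin tether.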